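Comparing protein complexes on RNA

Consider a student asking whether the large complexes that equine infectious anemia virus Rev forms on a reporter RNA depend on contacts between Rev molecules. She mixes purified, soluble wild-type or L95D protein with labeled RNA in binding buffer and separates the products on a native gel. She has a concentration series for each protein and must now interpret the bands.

Most people would compare the lanes directly at matched protein concentrations, and that is correct here. Fewer large complexes despite preserved RNA binding support a role for self-association on this RNA.

In cellular export assays, L95D's additional loss of nuclear localization disables it even on short transcripts, which generally tolerate poor multimerization better. Those assays need E109K or L95D bearing a C-terminal SV40 nuclear localization signal. Purified components have no nucleus to enter, so she can keep unmodified L95D and quantify free RNA and each shifted band as usual.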